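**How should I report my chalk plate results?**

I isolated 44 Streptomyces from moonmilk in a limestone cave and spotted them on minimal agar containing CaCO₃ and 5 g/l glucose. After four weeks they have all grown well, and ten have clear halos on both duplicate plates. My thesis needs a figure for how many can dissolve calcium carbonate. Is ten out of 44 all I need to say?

**Best answer:** Retest without the sugar first. Glucose can suppress clearing by cave Streptomyces on minimal medium, although it encourages clearing on dilute nutrient agar. You may have missed most of your dissolvers, however healthy the colonies or consistent the duplicates.

Spot all 44 on minimal agar with 2 g/l CaCO₃ and no added sugar, and on identical plates with 5 g/l glucose. Incubate for four weeks at 28°C beside uninoculated plates. Evidence for suppression is limited, so report both fractions, then give the fraction positive on either as a lower bound.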